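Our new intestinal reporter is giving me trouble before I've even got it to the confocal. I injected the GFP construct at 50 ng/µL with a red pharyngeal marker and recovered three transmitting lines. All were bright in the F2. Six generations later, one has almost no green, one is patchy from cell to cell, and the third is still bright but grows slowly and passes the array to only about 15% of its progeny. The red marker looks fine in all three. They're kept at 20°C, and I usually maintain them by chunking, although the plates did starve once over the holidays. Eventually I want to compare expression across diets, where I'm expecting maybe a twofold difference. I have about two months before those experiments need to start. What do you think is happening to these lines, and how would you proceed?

Your two dim lines are most likely silencing the reporter, which is common with repetitive, high-copy arrays and can spare the co-marker. Patchiness could also be mitotic array loss, since a red pharynx doesn't guarantee that the gut inherited it. The third line probably carries a toxic dose, and chunking favors animals that lose or quiet the array. Starvation may have contributed, especially if your promoter responds to food.

I wouldn't trust any of these for a twofold difference. Start a single-copy insertion this week, using CRISPR or MosSCI at an established site such as ttTi5605, or recombinase-mediated cassette exchange if a neighbor has it running. Allow four to six weeks to obtain two independent insertions, verify them and outcross. Outsourcing is worth considering if nobody nearby does this. Single copies are much dimmer, so use an intron-containing GFP and, for a transcriptional reporter, a histone fusion to separate the signal from gut granules.

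Meanwhile, thaw early stocks if you have them, or pick bright L4s individually and keep their descendants fed for three or four generations. Recovery suggests reversible silencing or a starvation effect. Sharply on or off cells that differ between siblings suggest mosaicism, while general fading suggests silencing.

As a backup, reinject at 2 to 10 ng/µL, with digested genomic carrier DNA bringing the total to 100 ng/µL, and freeze the lines promptly. If the single copy proves too dim, you could integrate one of these, although four to six outcrosses would make your deadline tight. qPCR of the endogenous transcript would get the diet comparison started and is useful validation anyway.

For the experiment, use stocks that haven't starved for at least three generations, and match animals by developmental stage because diet changes growth rate. Image 20 to 30 per diet on three separate days at fixed settings, including nontransgenic worms on each diet, since gut autofluorescence changes with food too.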